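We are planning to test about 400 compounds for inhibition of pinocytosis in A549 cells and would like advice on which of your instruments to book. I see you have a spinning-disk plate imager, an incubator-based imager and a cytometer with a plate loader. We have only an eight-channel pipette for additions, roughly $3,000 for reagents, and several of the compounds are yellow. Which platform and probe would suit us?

Book the spinning-disk plate imager and run a fixed endpoint assay with lysine-fixable 70 kDa Texas Red dextran. Fixing removes the pressure on read timing, images reveal toxicity and precipitates, and a red probe avoids most interference from yellow compounds. That size favours macropinocytosis, so choose 10 kDa for general fluid uptake.

Seed about 10,000 cells per well in 96-well imaging plates the day before. Pretreat with 10 µM compound for 30 minutes, then add dextran to 0.25 to 0.5 mg/mL in 50 µL for 30 minutes. Wash three times in cold PBS, fix in 4% formaldehyde, stain with Hoechst and measure total punctate intensity per cell. Handle one plate at a time, starting and stopping columns in the same order.

Duplicates need ten plates and about 12 to 25 mg of dextran, which should leave money for retesting. Give each plate DMSO, no-dextran and 50 to 75 µM EIPA controls. First run a control plate, aiming for a Z′ near 0.5, and try serum starvation plus EGF if the window is narrow. Include a few shorter pulses on that plate and choose an earlier endpoint if uptake flattens before 30 minutes, since compounds that slow both entry and exit could otherwise be missed.

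Confirm hits with dose responses and compound-only wells on the cytometer, where detaching cells would be too laborious for the whole screen. The incubator imager suits wash-free kinetics with pHrodo dextran, but compounds that neutralize endosomes would appear as false hits.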